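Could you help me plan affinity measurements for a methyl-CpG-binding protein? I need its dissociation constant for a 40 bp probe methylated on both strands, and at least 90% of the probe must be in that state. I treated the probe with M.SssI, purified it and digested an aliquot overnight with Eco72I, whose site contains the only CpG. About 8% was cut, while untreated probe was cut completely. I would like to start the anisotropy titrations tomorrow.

Qualify the probe first, because 8% cleavage does not establish 92% full methylation. At 1.8 units per pmol for 16 hours at 37 °C, Eco72I cuts only about half of hemimethylated DNA, whichever strand is methylated. The survivors could bind your protein differently and distort the constant.

1. Anneal synthetic versions of your probe with neither strand, the top, the bottom or both methylated.
2. Starting from those conditions, find a digest that completely cuts the unmethylated version and spares the fully methylated one.
3. Measure h, the fraction cut, for both hemimethylated versions. One half is only a rough guide.
4. Digest your probe identically. If a fraction C is cut, the incompletely methylated fraction lies between C and C/h. With C = 0.08 and h = 0.5, that is 8% to 16%, so you could be missing your specification.
5. Check that MspJI cuts the probe and spares unmethylated DNA. This confirms methylation, though not on both strands.

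Remethylate until C/h is at most 0.10, and then run the titrations.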